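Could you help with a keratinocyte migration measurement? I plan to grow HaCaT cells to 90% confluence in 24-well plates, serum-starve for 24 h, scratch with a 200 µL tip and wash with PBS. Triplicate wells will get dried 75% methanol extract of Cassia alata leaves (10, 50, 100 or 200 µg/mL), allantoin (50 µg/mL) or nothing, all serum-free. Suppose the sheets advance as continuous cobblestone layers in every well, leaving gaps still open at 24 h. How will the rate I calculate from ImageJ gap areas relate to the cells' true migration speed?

Let's imagine that the untreated and allantoin wells behave perfectly, yet our conclusion about the extract is wrong. Working backwards, we need something that changes gap area only in the extract wells without reflecting movement.

Toxicity is one candidate, especially at 200 µg/mL, because dying cells could hold the gap open. To distort the area appreciably, though, cell loss should produce rounding, holes or retreating edges. We have continuous cobblestone sheets advancing in every well, so substantial killing is unlikely.

Next we consider division, since a mitogenic extract could help fill the gap. HaCaT cells take roughly a day to double in serum, and ours are nearly confluent, starved for 24 h and kept serum-free. Some division may persist, but arrested cells would need much of the assay just to reach mitosis. We would expect a minor contribution, worth checking with a division block if a small benefit appears only late.

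Finally, could area misrepresent the movement? It would if cells scattered into the gap individually, or if the gap closed before the last image. Neither happens here. The cells stay attached to their neighbours, so the boundary we trace travels with the front rows throughout the interval.

We can therefore take the rate as a good estimate of the cells' average net forward speed at the sheet edge. We divide the decrease in gap area by the imaged scratch length, the elapsed time and two, because two edges advance. For example, a gap narrowing by 240 µm in 24 h gives 5 µm/h per edge. We should use the same fields at both times and compare this speed across wells, since percentage closure depends on starting width. Individual cells will travel somewhat faster along their wandering paths, but the calculated rate is a fair measure of collective migration.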